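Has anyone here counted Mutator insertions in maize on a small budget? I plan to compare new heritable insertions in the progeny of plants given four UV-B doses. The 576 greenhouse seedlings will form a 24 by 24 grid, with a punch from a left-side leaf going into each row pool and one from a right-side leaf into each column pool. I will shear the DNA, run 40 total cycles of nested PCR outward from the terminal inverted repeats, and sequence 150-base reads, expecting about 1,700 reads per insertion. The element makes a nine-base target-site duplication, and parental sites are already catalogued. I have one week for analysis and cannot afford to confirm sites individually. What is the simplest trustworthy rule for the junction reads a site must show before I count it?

The tempting rule is to count any uncatalogued junction above a small read minimum, but your difficulty is separating inherited insertions from somatic ones. Mutator makes many genuine somatic insertions, and after 40 cycles a single molecule can yield many reads.

Would demanding both ends and the nine-base duplication solve that? It would reject most PCR chimeras, but somatic insertions have the duplication too. It would also lose real sites with one unmappable flank, a considerable cost in maize. The duplication is best used to merge the two ends into one site.

Your grid supplies a better test. An inherited insertion should occur in both leaves, and therefore in a row and a column, whereas a somatic sector will rarely span opposite sides of the plant. The same chimera is also unlikely to arise independently in two pools.

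Could a false match still occur? Index misassignment or slight contamination could copy a strong junction into another pool, so mere presence is too lenient. Such leakage should be faint beside the 1,700 reads you expect. Shearing also lets you distinguish independent molecules by their breakpoints, so an amplified single molecule cannot masquerade as strong support.

Insisting on exactly one row and one column could go wrong as well, since siblings can share a new insertion from a premeiotic event in their parent.

I would count a site if it is absent from the parental catalogue and has uniquely mapped reads crossing the element's terminus in at least one row and one column, each with at least five distinct shear points and 5% of the reads in that site's strongest pool. Either end will do, and a site shared by siblings counts as one event.

I am fairly confident this will give you overwhelmingly heritable insertions, though the numerical cutoffs are judgments. As your one check, halve and double them and see whether the comparison among UV-B doses holds.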